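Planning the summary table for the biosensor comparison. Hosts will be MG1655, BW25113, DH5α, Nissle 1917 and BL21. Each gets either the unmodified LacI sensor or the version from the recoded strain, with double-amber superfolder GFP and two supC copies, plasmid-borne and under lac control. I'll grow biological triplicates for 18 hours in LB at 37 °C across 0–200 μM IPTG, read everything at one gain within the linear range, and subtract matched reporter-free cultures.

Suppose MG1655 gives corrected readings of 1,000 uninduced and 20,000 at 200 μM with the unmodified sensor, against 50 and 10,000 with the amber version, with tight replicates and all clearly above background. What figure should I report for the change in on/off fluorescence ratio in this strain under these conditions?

Let's put the two ratios side by side. The unmodified sensor gives 20,000/1,000, or 20, and the amber version gives 10,000/50, or 200. Gain and any fixed brightness difference between the GFPs cancel within each ratio. Background doesn't cancel, so we look hardest at the 50. It would really have to be 500 to erase the improvement, which is implausible with matched blanks, tight replicates and signals clearly above background.

What else differs? Induced supC could read through host stop codons and slow growth. That cost falls mainly on the induced amber culture, so we can't assume it cancels. If that culture ended up, say, 20% less dense, the improvement per cell would be 12.5-fold. But we are reporting culture fluorescence, and any such burden is already part of the measured performance. It would matter for a claim about expression per cell.

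So we report a tenfold increase in on/off fluorescence ratio, from 20 to 200, for MG1655 at 200 versus 0 μM IPTG after 18 hours in LB at 37 °C. Alongside it, we note that uninduced signal fell twentyfold while induced signal halved.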